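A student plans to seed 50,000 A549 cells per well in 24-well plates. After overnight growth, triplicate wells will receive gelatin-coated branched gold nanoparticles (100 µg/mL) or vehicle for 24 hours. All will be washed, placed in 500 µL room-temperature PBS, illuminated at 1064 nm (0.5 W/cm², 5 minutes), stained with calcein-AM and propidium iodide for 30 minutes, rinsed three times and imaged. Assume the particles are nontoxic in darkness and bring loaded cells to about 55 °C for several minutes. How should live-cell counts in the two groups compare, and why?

Branched gold particles convert near-infrared light into heat. Calcein-AM marks cells with active esterases and intact membranes green, while propidium iodide enters cells with damaged membranes. Several minutes at 55 °C denatures proteins and disrupts membranes, killing most loaded cells. Water also absorbs weakly at 1064 nm, but this exposure would warm the PBS by roughly 5 °C at most, which is harmless from room temperature. Rinsing may remove dead cells, lowering the red count without changing the conclusion from the green count.

Live-cell counts should therefore be far lower in the illuminated area of nanoparticle wells, probably near zero, because of photothermal killing, while vehicle wells remain almost entirely green.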